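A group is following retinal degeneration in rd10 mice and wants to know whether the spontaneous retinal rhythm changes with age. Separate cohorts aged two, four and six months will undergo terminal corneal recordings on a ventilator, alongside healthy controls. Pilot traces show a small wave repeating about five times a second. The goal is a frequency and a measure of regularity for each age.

Start from the source. Coupled bipolar and AII amacrine cells generate the rhythm through potassium conductances and inhibition. Their cycle time sets the peak's position, and their irregularity broadens it. A drug acting on the circuit can change both, and no amount of averaging removes that bias.

Urethane, the usual choice for terminal work, does exactly this in rd1, giving a 7-8 Hz peak roughly 1 Hz wide. Ketamine/xylazine gives 10-15 Hz, like isolated retina, and a width near 5 Hz, even with paralysis and ventilation. NMDA blockade also spares the isolated rhythm. It follows that every cohort should receive ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally, with 10% ketamine supplements within the hour. Exclude benzodiazepines, and avoid isoflurane and barbiturates, which also enhance GABA-A signalling.

Next, movement adds to the signal. Fix the head and tape back the whiskers. If paralysis is necessary, establish top-up timing in unparalysed mice, and secure surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally). Monitor heart rate continuously and supplement at any arousal. Breathing at 1-3 Hz crowds a 5 Hz peak, so gradually slow ventilation to 60 breaths per minute on pure oxygen, monitoring gas exchange.

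Record in darkness at 0.1-500 Hz, sampled at 2 kHz. Five-second epochs give 0.2 Hz frequency spacing. Filter them at 1-45 Hz, reject artefacts and average each eye's spectra.

What remains is a peak on an aperiodic background B, so fit log P(f) = B(f) + A exp[−(f − μ)²/(2σ²)]. The frequency is μ. The Gaussian halves at μ ± σ√(2 ln 2), making its full width 2.355σ. Compare medians across animals at each age, after confirming that the peak is absent in controls and independent of breathing and heartbeat.

The anaesthetic evidence is limited and comes from rd1, with no awake baseline. Check your rd10 frequencies against age-matched isolated retinas.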